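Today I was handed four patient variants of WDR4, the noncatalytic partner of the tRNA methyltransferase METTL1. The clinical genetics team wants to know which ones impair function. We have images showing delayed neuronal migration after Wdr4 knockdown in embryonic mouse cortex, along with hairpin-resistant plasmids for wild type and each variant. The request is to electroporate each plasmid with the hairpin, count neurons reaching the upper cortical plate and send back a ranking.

I need a working wild-type rescue before ranking anything, and that means including a group with METTL1 co-expressed. The hairpin spares Mettl1, but the endogenous protein may not be sufficient to pair with added WDR4. If wild type fails for that reason, every variant will look defective, and I might wrongly blame the hairpin too. The precedent comes from one complex in one tissue, so I will test whether it applies here.

1. I will express WDR4 with and without METTL1 in cultured cells and blot soluble and total protein. Aggregation alone, or stabilization by METTL1, would be a warning.
2. Alongside a non-targeting control, I will run knockdown with empty vector, WDR4, METTL1 and both. Their promoters must be active in the same cells at the same stage.
3. I will express METTL1 and the pair without knockdown to check for overexpression effects. I will also check that Mettl1 knockdown produces a similar delay.
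4. I will score about four days after electroporation, before delayed neurons can catch up, and compare each rescue with both knockdown and control. If only the pair works, that supports a specific defect whose rescue depends on the partner.
5. With METTL1 present, I will titrate WDR4 in small steps and choose the lowest dose giving full rescue. Cutting the dose by a third could be enough to leave rescue incomplete.
6. I will substitute catalytically inactive METTL1 to learn whether the readout requires methylation.
7. Only then will I test the variants, keeping METTL1 present and protein levels comparable to wild type.

My report must not call a variant benign merely because it rescues. Forced co-expression can prop up an unstable protein, so I will measure solubility and the activity of the complex separately and put both beside each migration score.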